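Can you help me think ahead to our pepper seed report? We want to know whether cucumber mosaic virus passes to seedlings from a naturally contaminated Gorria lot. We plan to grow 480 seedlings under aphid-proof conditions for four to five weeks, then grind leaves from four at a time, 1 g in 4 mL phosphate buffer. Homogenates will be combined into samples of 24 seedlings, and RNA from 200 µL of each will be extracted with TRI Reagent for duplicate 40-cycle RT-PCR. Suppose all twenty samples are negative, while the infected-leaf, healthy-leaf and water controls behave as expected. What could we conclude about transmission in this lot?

Let's start with what pooled RT-PCR relies on: leaf tissue in which the virus has multiplied enough to survive dilution. Our seedlings will have grown for four to five weeks, giving a transmitted infection time to spread systemically. Growing them out also separates true transmission from virus that merely sat on the seed coat.

Could one infected seedling disappear among 24? Our 200 µL contains roughly 40 to 50 mg of leaf, so each seedling contributes about 2 mg if we sample evenly and mix well. A 24-fold dilution costs about four to five PCR cycles. We would miss an infection only if it were already close to the detection limit. Seed-derived infections can have lower titres than our positive control, but replicating cucumber mosaic virus should normally leave ample margin in a 40-cycle assay. Diluting positive homogenate into healthy homogenate at 1 in 24 and beyond would document that.

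We also rely on extracts that amplify well. Young pepper leaves are routine material for TRI Reagent, and a working infected-leaf control prepared the same way argues against serious inhibition or RNA loss in the buffer.

So we can report no seed transmission detected among 480 seedlings. Solving (1 − p)^480 = 0.05 gives a one-sided 95% upper limit of about 0.62%, or roughly one seedling in 160, assuming an infected seedling makes its pool positive. Transmission in this lot is absent or infrequent under these conditions, though we cannot claim zero: a true rate of 0.1% would give all negatives about 62% of the time.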